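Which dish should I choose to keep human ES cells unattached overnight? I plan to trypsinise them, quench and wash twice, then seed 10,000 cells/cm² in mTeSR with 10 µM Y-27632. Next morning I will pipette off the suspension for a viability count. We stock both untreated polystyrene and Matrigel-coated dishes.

Leftover trypsin is no concern after quenching and two washes. Keeping a drug that alters cell contacts in a suspension culture does raise a question, because a normally nonadhesive surface may then hold cells. With Y-27632 and fibroblast-conditioned medium, sparse human ES cells settle on untreated plastic and grow separately, where a pipette would leave them behind.

That attachment needs the medium's contribution too, probably factors released by the fibroblasts. You are using mTeSR, in which these cells fail to attach to untreated plastic even with 10 µM inhibitor.

The ordinary choice is therefore right. Take the untreated polystyrene dishes, seed at your planned density in mTeSR with Y-27632, and collect the suspension in the morning for counting.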